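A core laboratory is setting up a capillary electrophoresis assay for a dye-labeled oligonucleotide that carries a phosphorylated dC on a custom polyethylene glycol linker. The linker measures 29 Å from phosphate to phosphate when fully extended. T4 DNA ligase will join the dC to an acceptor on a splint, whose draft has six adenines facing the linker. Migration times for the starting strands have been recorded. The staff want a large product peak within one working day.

Question 1. Does the draft splint suit this linker?

It probably does not, because unpaired bases must either lie within the linker's reach or loop out. For n stacked bases and m = n + 1, their span is d = √[(3.3m)² + (20 sin(17.3° × m))²] Å. Six span about 29 Å, which seems a perfect match, but a flexible chain is rarely fully extended. Its typical span is 0.79 times that length, here about 23 Å. Three bases give 22.9 Å and are the predicted fit. For the shorter hexaethylene glycol (HEG), which typically spans 19 Å, two bases work best.

Question 2. What should the staff order?

They should order splints with two, three and four thymidines. Adenines favor a stiff stack that can keep the junction out of reach, while thymidines seem able to fold aside and forgive excess length. Across HEG, six thymidines can be expected to outperform six adenines about fortyfold. That factor may differ here, since the guidance rests on one ligase, one tether and one short junction, with no structures to confirm it. Testing neighboring lengths provides the check.

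Question 3. How do they choose among the splints?

For each one, they incubate 3.3 µM substrate with 4 µM ligase and 1.25 equivalents each of splint and acceptor at 20°C. They hold ATP at 33 µM or below, because higher levels leave adenylated intermediate unsealed. They then quantify substrate, adenylate and product at several times up to six hours under denaturing conditions. A denaturing gel, where adenylate sits about one nucleotide above substrate, helps confirm peak assignments.

Persistent substrate suggests an unsuitable spacer. Rising adenylate means they should reduce ATP, inspect the pairing or allow longer. They keep the splint that forms product fastest and confirm that a mismatched version gives far less, usually around a hundredth. Any other tethered base needs a separate calibration.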